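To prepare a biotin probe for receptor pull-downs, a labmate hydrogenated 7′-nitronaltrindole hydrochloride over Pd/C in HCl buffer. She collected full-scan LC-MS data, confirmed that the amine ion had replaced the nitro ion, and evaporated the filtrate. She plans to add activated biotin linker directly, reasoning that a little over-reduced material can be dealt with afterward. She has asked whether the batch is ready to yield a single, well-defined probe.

Hydrogenation of this substrate in HCl can put chlorine into the product, even though Pd/C and hydrogen are better known for removing it. The chlorinated byproduct retains its amine and could become a second biotin probe. Confirming that the nitro ion has vanished does not address this, so the batch needs the following work.

1. Add 33.96 to the target's [M+H]⁺ of 430.21 and extract 464.17 from the positive-ion data. Look for 466.17 coeluting at about one-third the intensity, normally at a different retention time from the target. Avoid relying on negative mode, where the target's chloride adduct also gives 464/466.

2. Search for nitro precursor at 460.19, hydroxylamine at 446.21 and over-reduced amine at 432.23, assigning each from its spectrum.

3. If the chlorine pair appears, isolate that component and record its proton NMR spectrum. Substitution at C-1 or C-2 should replace the two phenol-ring protons near 6.6–6.7 ppm with a one-proton singlet. Integrate it, since the parent's two protons can also appear as a singlet.

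4. Remove all chlorinated material before adding the linker.

5. Make future batches without HCl, starting from the free base because her salt also supplies chloride. The smallest change is Pd/C in an acetic acid system. For a faster, cheaper route, dissolve the substrate in ethanol at about 20 mL per mmol, add wet Raney nickel in portions, and add about eight equivalents of hydrazine dropwise. Stir vigorously under nitrogen at room temperature in a hood, letting gas escape, for about an hour as the yellow fades. Filter through Celite and wash with ethanol, methanol and hot methanol, always keeping the pyrophoric cake wet.

The evidence for chlorination is qualitative and confined to this substrate, with neither position nor mechanism established. Only her own crude can show how much, if any, she has to remove.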